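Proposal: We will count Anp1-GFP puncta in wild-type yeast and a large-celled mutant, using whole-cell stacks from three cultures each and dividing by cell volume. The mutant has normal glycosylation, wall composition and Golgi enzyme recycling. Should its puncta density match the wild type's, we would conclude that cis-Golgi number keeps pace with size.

Review: Bigger cells would ordinarily raise fears of missed puncta, but the stacks cover their full depth.

The design also pairs a bulky fusion with a mutation. Bulk can interfere with a protein's work, as when fluorescent proteins inserted into a sensor's moving loops spoil it, probably by hindering folding or closure. With Anp1, the danger is a strained pathway: the trafficking mutant ecm9Δ resists tagging of Anp1 with 3×mCherry, probably because it cannot tolerate a weakened enzyme, and also has less Anp1 in its Golgi.

Here glycosylation and recycling are both intact, which is when Anp1 is a reasonable marker. Keep it, apply one detection threshold, and compare culture means. Matching densities, with a narrow confidence interval on the difference, would support the proposed conclusion.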